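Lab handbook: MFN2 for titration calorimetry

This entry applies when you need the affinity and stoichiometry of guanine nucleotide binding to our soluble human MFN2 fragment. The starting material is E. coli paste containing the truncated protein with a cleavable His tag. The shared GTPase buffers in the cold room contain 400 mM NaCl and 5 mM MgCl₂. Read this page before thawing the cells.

Make your own buffers. The shared ones yield mostly dimeric MFN2 with host nucleotide in its sites, which lowers apparent stoichiometry.

1. Omit magnesium through step 4, because it stabilizes bound nucleotide. Use pH 7.5, 4 °C and 2.5 mM β-mercaptoethanol.
2. Lyse in 50 mM HEPES, 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I. High salt probably weakens the dimer. Neither change has been tested alone, so always make both.
3. Wash on Ni-NTA with 20 mM HEPES, 1 M NaCl and 30 mM imidazole to carry off freed nucleotide. Elute at 300 mM imidazole.
4. Cleave while dialyzing overnight against 20 mM HEPES and 800 mM NaCl, allowing further release. Remove the protease and repeat Ni-NTA, recovering with wash buffer.
5. Restore binding conditions by gel filtration into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, without DTT.
6. Verify 50 kDa monomers by light scattering and empty sites by HPLC of denatured protein. Fitted stoichiometry can fall below one even after stripping.
7. Titrate 80 µM protein with 1–2 mM nucleotide.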